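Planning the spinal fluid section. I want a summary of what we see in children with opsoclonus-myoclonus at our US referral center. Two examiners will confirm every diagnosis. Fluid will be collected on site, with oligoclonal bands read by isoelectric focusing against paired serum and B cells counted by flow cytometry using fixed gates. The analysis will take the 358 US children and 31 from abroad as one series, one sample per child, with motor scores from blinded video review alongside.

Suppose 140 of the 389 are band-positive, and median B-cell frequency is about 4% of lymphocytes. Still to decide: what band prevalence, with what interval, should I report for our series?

The straightforward figure is 140 of 389, or 36%, with a 95% Wilson interval of about 31% to 41%. Each child contributes one sample, so a simple binomial interval is appropriate.

Could pooling distort it? Children who travel from abroad may be sicker, later in their illness or more heavily treated, any of which could affect their bands. But they make up only 8% of the series. If their true positivity were as low as 20% or as high as 60%, the US-only figure would be roughly 37% or 34%, within about two points of the pooled value and well inside its interval. They are diagnosed and assayed in the same way as everyone else, and they belong to the population I set out to describe, which is the children seen at our center.

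The pooled estimate holds. I will report: "Oligoclonal bands were present in 140 of 389 children (36%; 95% CI, 31% to 41%), and median B-cell frequency was about 4% of spinal fluid lymphocytes."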